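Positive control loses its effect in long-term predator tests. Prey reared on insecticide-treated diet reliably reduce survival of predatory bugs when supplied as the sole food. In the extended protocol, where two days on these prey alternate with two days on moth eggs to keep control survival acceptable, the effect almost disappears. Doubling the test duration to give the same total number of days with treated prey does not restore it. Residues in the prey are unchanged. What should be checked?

Check first whether the bugs still eat the treated prey. Moth eggs are excellent food, so predators can fill up on them and largely wait out two days of poorer prey, even with nothing else offered. They may eat only about a third as much per prey day, so even your doubled test could deliver just a third of the dose, spread over twice as long. The drop depends on the predator and prey, so measure it.

Count prey actually fed upon over several cycles in the continuous and alternating regimes, offering equal numbers and including untreated prey in both and predator-free dishes for background mortality. Low feeding on both prey types after eggs indicates satiation, while low feeding only on treated prey suggests avoidance. Make sure no eggs carry over, and try three or four prey days per egg day, or a smaller egg ration.

If consumption is similar, recovery between exposures is the likely explanation. Bugs may clear the insecticide during the breaks, and better nutrition can increase tolerance, so a longer test never reaches a lethal body burden. Residues in predators at the end of each phase would show clearance. Shorten the breaks, or try two and four times the diet concentration, provided the prey remain healthy and acceptable.

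Failing that, use a positive control with cumulative action, such as potassium arsenate, and record fecundity too. Validate it under the exact alternating schedule, with acceptable untreated survival. Until then, treat negative results for your test substance as inconclusive, since its exposure may have fallen in the same way. Keep a shorter test on treated prey alone as the worst case.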